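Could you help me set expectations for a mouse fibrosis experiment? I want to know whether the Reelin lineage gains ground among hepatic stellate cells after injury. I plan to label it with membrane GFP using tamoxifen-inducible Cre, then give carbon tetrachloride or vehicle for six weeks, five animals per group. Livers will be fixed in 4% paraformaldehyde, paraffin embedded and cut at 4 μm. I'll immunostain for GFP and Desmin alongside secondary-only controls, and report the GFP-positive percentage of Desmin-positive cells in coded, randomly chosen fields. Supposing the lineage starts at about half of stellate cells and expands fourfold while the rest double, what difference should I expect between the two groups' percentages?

The arithmetic gives about 50% with vehicle and 67% with carbon tetrachloride. Of 100 starting stellate cells, the 50 labelled cells become 200 and the other 50 become 100, so the lineage makes up 200 of 300. This assumes the starting half is all GFP-labelled.

What could upset this is Desmin counting different cells in the two groups, since it can miss weakly stained stellate cells and also marks vascular smooth muscle and some portal mesenchymal cells. However, missed cells only shift the percentage if they fall unevenly between the labelled and unlabelled populations. To erase the rise, injury would have to make labelled cells about half as detectable as unlabelled ones, or add roughly 100 unrelated Desmin-positive cells for every 300 stellate cells. Neither is likely. In mice, Desmin marks both quiescent and activated stellate cells well, and stellate cells supply the great majority of myofibroblasts after carbon tetrachloride. Even if unrelated GFP-negative cells made up 5% of the count in injured livers alone, you would still read about 63%.

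Desmin is therefore a suitable denominator, and the straightforward expectation holds. With each mouse as one replicate, expect a rise of roughly 17 percentage points, from about half to about two-thirds.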